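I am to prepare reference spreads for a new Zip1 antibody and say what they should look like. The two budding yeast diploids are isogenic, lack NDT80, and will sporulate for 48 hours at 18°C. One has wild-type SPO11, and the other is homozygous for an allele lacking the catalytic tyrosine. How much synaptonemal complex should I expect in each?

A long hold followed by a single reading makes me pause, since slow performers can use the time to catch up. Among spo11 hypomorphs, this arrest takes some severe alleles from rare partial synapsis to some complex in almost all nuclei and hardly helps others, so rankings become unreliable. Probably their weak enzyme goes on cutting DNA.

But catching up takes some residual activity. Without its catalytic tyrosine, Spo11 makes no breaks however long I wait, and normal synapsis in this yeast depends on breaks. The wild type, meanwhile, has no deficit to make up.

I'll keep the arrest and harvest at 48 hours as planned. I expect extensive Zip1 lines in the wild type, and foci or polycomplexes with essentially no synapsis in the mutant.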